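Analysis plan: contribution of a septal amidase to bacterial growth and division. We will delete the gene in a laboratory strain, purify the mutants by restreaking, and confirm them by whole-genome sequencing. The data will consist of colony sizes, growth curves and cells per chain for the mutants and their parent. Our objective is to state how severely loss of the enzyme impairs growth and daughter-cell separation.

Freeze and measure several independent mutants as soon as colonies appear, counting every passage from construction onward. Amidase mutants can shed much of their defect within about five passages with no suppressor detectable by sequencing, so purified, verified stocks may understate severity. Evidence for this is qualitative and from one species, so we will check ours. Passage mutants and parent at least five times, then compare early and late stocks side by side for growth and the longest chains. If the defect weakens, report both with passage numbers, taking the earliest as the best estimate.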